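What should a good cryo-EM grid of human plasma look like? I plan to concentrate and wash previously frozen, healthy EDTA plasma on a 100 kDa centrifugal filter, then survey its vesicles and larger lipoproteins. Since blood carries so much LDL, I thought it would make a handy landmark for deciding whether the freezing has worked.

LDL is a poor landmark here. That preparation produces a coarse, granular background where you can recognise VLDL but LDL does not stand out. The evidence is only visual and fairly sparse, but don't bin a grid just because it looks like that.

For your survey, clear the background by size exclusion chromatography. Apply 0.5 mL of clarified plasma to a 35 nm column (qEVoriginal Gen 2) running in DPBS. Discard 2.9 mL, take four fractions of 0.4 mL, and freeze grids from number two, which contains both vesicles and VLDL.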